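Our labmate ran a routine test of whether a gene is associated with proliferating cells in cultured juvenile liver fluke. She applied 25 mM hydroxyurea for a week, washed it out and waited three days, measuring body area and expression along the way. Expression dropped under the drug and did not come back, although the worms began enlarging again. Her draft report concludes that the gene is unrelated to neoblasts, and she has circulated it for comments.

The conclusion does not follow, because a neoblast gene would be expected to give this very pattern. The report treats the drug as a pause that ends at washout. After such a long, strong exposure, however, body growth can restart while labelled nuclei remain at roughly a seventh of the untreated level. Size therefore cannot tell her whether the cells of interest are back.

The gene should remain a candidate while she does the following.

1. Collect treated worms and untreated worms of equal age when treatment ends and when washout ends. Renew the drug every day, as it degrades in solution.
2. Give both groups the same EdU schedule. Continuous exposure to 500 µM counts descendants too, so assess ongoing proliferation in separate worms pulsed for the last 24 hours.
3. Assay nanos and argonaute with the gene, and express every measurement as a fraction of its age-matched control. Judge the size of the decrease against these markers, because mRNA and nuclear counts need not change proportionally.
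4. Keep the gene if it drops with the markers and remains low while markers and EdU remain low. A solitary rebound would point towards growth or easing drug stress.
5. Demand a rebound only after finding conditions in which labelling returns. Pilot less drug, shorter exposure and longer washout, and use the gentlest treatment that suppresses EdU. About 10 mM inhibits growth, but its reversibility is unknown.
6. Seek drug-free support from worms deprived of serum for a week, which should have about a fifth as many labelled nuclei as fed worms and lower marker expression. Establish specificity by in situ co-localisation.

The revised report should not claim permanent loss of neoblasts. Evidence is confined to one regimen with a brief washout, and the expected transcript response is inferred from cell counts. Should her own worms resume proliferating, the transcript ought to follow.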